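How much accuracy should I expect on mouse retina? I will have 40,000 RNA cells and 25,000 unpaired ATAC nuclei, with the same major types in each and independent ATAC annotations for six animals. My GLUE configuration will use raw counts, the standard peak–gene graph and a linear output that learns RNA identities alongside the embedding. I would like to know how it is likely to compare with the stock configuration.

Best answer. The comparison turns on the extra task, in which one dataset's identities influence a space that two datasets occupy. Wider gaps between labelled classes help only if the unlabelled cells land in the corresponding places. Training for those gaps probably weakens that correspondence when the two measurements resolve different distinctions.

In your run, the linear output may well give neater RNA clusters, which would be easy to mistake for progress. Expect ATAC accuracy to be lower than with stock GLUE, even though the types are shared. That direction is an empirical tendency of GLUE, and doesn't hold for every method, since scDML benefits from supervision. Nor can it give you the margin in retina.

Make unsupervised GLUE your primary analysis, and fit a 30-neighbour classifier to its RNA coordinates afterwards. To measure the margin, pair runs with and without the RNA loss by seed, using that readout for both. Score average per-type recall on the annotated ATAC nuclei. Tune the loss weight on three animals, evaluate on the remaining three, and drop the linear output unless it wins by more than repeated runs differ.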